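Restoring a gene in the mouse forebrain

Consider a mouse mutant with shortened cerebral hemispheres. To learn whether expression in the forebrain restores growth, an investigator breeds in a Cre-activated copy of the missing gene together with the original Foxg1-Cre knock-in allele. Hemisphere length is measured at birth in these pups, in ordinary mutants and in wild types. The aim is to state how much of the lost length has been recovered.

This Cre allele replaces one copy of Foxg1, which forebrain growth requires. It may therefore shorten mutant hemispheres further, so that pups with substantial recovery merely match ordinary mutants. Its effect must be measured in each background.

Breed mutants carrying the same Cre allele without the rescue transgene. Call their mean length D, the rescue mean R and the wild-type mean W. Report R − D with its confidence interval, and (R − D)/(W − D) as the fraction recovered. Partial recovery may include correction of the harm added by the Cre allele.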